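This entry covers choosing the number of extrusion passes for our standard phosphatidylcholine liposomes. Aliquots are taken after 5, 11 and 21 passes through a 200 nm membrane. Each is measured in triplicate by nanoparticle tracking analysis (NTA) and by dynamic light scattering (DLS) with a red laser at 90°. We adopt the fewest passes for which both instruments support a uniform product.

1. Fit the tracks by iterative maximum likelihood, starting flat and stopping when chi-squared for the mean squared displacement histogram changes by under 1%. Sizing tracks individually usually exaggerates the width.
2. Leave the distribution weighted by number. Thin-shell conversion to intensity typically puts the relative variance about 40% below the DLS polydispersity index (PDI), so you could stop extruding too early. It does little to align the means, either.
3. From counts Nᵢ at diameters dᵢ, calculate pᵢ = Nᵢ/ΣNᵢ, mean m = Σpᵢdᵢ and relative variance RV = Σpᵢ(dᵢ − m)²/m².
4. Compare m with the cumulant diameter and RV with PDI to catch faulty measurements. Usually m is up to 20% lower and RV is within 0.05. Investigate much larger gaps with monodisperse beads and an aggregate check.
5. Choose the fewest passes for which replicate RV and PDI values both support the customary 0.1 cutoff, and record their weightings. Both are needed because their agreement rests on limited experience, and neither is proven to give the true width.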